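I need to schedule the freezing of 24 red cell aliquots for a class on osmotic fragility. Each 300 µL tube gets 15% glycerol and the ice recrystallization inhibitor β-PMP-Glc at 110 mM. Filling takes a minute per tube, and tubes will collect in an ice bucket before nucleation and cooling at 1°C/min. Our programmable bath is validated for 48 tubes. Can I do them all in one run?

Uneven cooling in a crowded bath isn't a concern at half its validated load. What the schedule really fixes is how long, and how warm, the cells sit with the additive. Whenever a compound's effect depends on that history, a queue becomes part of the treatment.

My queue is entirely cold. After little or no time on ice, this glucoside leaves 10–20 percentage points fewer cells intact than plain glycerol, although it helps after 5–10 minutes at room temperature. The reason is unsettled, but I could run short of cells for the class.

Simply queuing on the bench would give the last tube no incubation and push the first well past ten minutes. Nor can I hedge with half the additive, which can also reverse the benefit. I'll work in sets of six, mixing at minutes zero to five at room temperature and loading at minute ten, so every tube gets 5–10 minutes. That means booking four runs, with an extra glycerol-only tube in each to check the gain.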